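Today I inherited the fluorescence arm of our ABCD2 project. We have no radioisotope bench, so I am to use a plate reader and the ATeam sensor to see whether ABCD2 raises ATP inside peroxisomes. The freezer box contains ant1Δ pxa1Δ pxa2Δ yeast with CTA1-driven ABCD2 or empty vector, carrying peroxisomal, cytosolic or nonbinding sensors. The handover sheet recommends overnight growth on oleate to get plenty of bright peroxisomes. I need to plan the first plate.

Brightness won't help if the transporter is busy with something else. Oleate becomes oleoyl-CoA, a good ABCD2 substrate and an apparent competitor of ATP. That problem arises in the cells, so changing the detector shouldn't spare me a false negative. Nor would an ABCD1 control warn me, given its preference for longer chains.

My main cultures will therefore grow overnight at 28°C in 2% ethanol medium, following at least a day in selective 0.5% glucose. I must keep out all added fatty acids, including the oleate in Tween 80.

For reading, I'll suspend the cells in MES with 2% glucose. After background correction, my signal is the active sensor's 527/475 nm ratio minus the nonbinding sensor's ratio. I'll compare ABCD2 with identically grown vector and make sure their cytosolic ATP is similar.

I shouldn't assume the answer, since support for ABCD2 comes only from octanoate oxidation. Sister cultures with oleate added will show whether any increase shrinks. Even that wouldn't prove competition, because the medium can also shift expression and metabolism.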